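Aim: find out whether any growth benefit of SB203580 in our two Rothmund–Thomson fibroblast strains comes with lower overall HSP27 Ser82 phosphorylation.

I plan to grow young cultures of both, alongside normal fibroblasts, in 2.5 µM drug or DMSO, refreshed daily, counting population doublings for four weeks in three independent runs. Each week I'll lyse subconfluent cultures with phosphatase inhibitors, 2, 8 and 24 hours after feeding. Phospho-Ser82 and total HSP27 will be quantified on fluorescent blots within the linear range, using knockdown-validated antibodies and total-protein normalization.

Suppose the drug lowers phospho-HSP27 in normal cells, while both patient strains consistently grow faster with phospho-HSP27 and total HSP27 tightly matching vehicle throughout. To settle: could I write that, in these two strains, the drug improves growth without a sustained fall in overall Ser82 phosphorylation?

Because the proposed sentence rests on an unchanged signal, the main question is whether the blots could have shown a real fall. A nonspecific or saturated band could stay constant regardless of treatment, but knockdown validation and measurement within the linear range make both unlikely. The decrease in normal fibroblasts further shows that the drug is active and the assay can register its effect. Patient cells may start from a different baseline, but each strain is compared with its own vehicle control.

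Timing could hide an effect, since fresh medium can stimulate the pathway and inhibition might fade between feeds. Sampling at 2, 8 and 24 hours every week covers that cycle well. A brief dip could escape detection, but it would not be sustained. SB203580 is reversible, so phosphorylation could also rebound during harvesting. However, the decrease survives the same handling in normal cells, and a rebound landing exactly on vehicle levels at every harvest is implausible.

Faster growth could itself make treated cultures differ from their controls in density, cell size or protein content. Harvesting subconfluent cultures limits the density effect, and total-protein normalization avoids dependence on a housekeeping protein that changes with senescence. Since total HSP27 also matches vehicle, a change in abundance is unlikely to be masking a lower phosphorylated fraction. A decrease confined to a small subpopulation or compartment remains possible, but the word “overall” allows for it.

Finally, the drug might improve growth through another p38 substrate or another kinase altogether, while enzymes such as protein kinase D maintain Ser82 phosphorylation. That would matter for a claim about whether p38 mediates the benefit, but the sentence proposes no mechanism.

The risk of having missed a sustained, appreciable decrease appears low, so the study can proceed as planned. Given those results, it can be stated with good confidence that, in these two strains, the drug improves growth without a sustained fall in overall Ser82 phosphorylation.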